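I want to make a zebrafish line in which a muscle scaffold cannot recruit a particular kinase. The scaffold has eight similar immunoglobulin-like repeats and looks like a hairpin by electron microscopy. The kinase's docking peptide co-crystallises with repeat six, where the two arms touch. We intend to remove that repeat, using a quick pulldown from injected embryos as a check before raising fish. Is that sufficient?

Your intended non-binding allele could recruit more kinase than the normal scaffold. If the hairpin is the predominant form, it may conceal other repeats that accept the peptide. Cutting out a contact between the arms can then expose more binding capacity than it takes away.

Make the change in the kinase instead. Remove its docking peptide, or substitute alanine for the hydrophobic residues most deeply buried in your structure. This should prevent docking at all repeats while preserving the hairpin.

Before raising either line, pull down normal and mutant kinase with intact scaffold, deleted scaffold and the tag alone. Use at least three independent embryo batches and express recovery relative to captured bait. A faint wild-type band may reflect masking, so do not assume the assay failed.

Also test short pieces containing repeat six, other candidate repeats and an expected non-binder. Avoid any dimerisation region, which could bring along endogenous scaffold. If several pieces bind and the deletion retains or gains peptide-dependent binding, repeat six is one of several sites.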